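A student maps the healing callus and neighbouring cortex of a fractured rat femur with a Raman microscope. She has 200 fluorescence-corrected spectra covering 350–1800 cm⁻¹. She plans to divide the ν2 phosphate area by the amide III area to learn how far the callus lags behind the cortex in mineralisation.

**Why would simple integration flatter the callus?**

It counts an organic shoulder near 393 cm⁻¹ as mineral, which matters most where mineral is scarce.

**Could she start her baseline on that shoulder?**

No. An anchor within 380–410 cm⁻¹ sits too high and removes real phosphate signal.

**How should she obtain the area?**

She should fit 375–500 cm⁻¹ with five non-negative Gaussians: one organic, confined to 388–397 cm⁻¹, and four width-limited phosphate components started near 420, 430, 450 and 460 cm⁻¹. She then sums only the four phosphate areas.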